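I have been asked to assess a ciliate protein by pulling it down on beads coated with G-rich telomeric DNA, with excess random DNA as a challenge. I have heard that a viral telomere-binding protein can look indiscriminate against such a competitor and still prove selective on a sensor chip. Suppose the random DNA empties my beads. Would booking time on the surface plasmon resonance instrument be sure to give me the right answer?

No, it is a workable option, but it has not been shown to outperform a carefully titrated gel. The effect I heard about is known in vitro for tagged U94 from human herpesvirus 6. For my protein on beads, it only tells me to look further. Nor does it prove that the competition result is wrong, since salt, contact time and immobilization differ between assays, and the gel might be detecting real nonspecific binding.

What matters most is the comparison I make. One strand and one large dose of competitor cannot rank affinities. I need the G-rich strand, the C-rich strand, the duplex, and scrambled DNAs with the same length and composition. I will run a protein series over each in 0.1 M NaCl, bracketing each dissociation constant, with the tag alone as a control. Then I can report ratios of apparent constants, or a lower bound on the constant wherever I detect nothing.

I will book the instrument for that whole panel and withhold the word "nonspecific" until I have compared the curves.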